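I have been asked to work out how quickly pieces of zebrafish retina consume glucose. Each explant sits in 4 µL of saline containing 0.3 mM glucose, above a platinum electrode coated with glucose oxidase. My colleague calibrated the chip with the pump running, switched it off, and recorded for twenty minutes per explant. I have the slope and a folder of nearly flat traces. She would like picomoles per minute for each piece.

If I simply divide by that slope, I could report that hungry tissue consumes almost nothing. The platinum senses hydrogen peroxide made by the enzyme. With the pump off, peroxide can linger for hours and hold the current up while glucose disappears. A few micromolar can rival the glucose signal at concentrations like ours.

Some setups barely suffer from this, so I will test ours first, using our volume, glucose level, and intended duration. Each drop gets an electrode coated with enzyme-free hydrogel, and some drops get no retina. I will calibrate before and afterward, since peroxide damages the enzyme. If the enzyme-free signal stays comparatively small and the empty drops read correctly after allowing for evaporation, the slope will do. Otherwise, I need these steps.

1. I will record for hours, until the slow decay is clear. Twenty minutes is unlikely to resolve two exponentials.
2. I will stop the pump on a peroxide-only solution to measure its clearance constant, kP.
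3. From drop heights, I will fit the volume as V(t) = V0 − Et, then convert background-subtracted current I to y = I·V/V0.
4. I will treat y as proportional to the peroxide amount p, fed by the glucose amount g: dg/dt = −kg and dp/dt = kE·g − kP·p.
5. I will fit y = a·exp(−kP·t) + c·exp(−kt), using my measured kP to recognize which exponent is k.
6. The tissue's share is kS = k − kE. For a thin coating collecting half its peroxide, the enzyme's share is kE ≈ S/(F·V0), with calibration slope S and Faraday's constant F.
7. Starting from concentration C0, glucose follows C(t) = C0·exp(−kt)·V0/V(t), and explant uptake is kS·C(t)·V(t).

This assumes good mixing, a linear sensor, and first-order uptake, and it ignores peroxide removal by cells. The reconstruction lacks independent validation, so I will assay harvested drops before handing over absolute rates.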